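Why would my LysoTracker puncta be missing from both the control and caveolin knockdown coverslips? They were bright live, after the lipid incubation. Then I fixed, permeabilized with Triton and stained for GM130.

The fixation and Triton almost certainly washed the dye out. LysoTracker accumulates because lysosomes are acidic, and fixation collapses that pH gradient. Some LysoTracker Red can survive formaldehyde, but little survives detergent. Bright live puncta that vanish from both coverslips fit this well, so the loss says nothing about your knockdown.

For the next run, I'd replace it with a LAMP1 or LAMP2 antibody raised in a different host from your GM130 antibody. Fix in 4% formaldehyde for 15 minutes at room temperature, then block and permeabilize for 30 minutes in 1% BSA with 0.05 to 0.1% saponin. Keep saponin in the antibody solutions and washes, since its effect is reversible. You can probably add LAMP1 to your existing coverslips too, if you can recover them and have a free channel.

Check your lipid channel as well. If the lipid is fluorescent, Triton will have extracted much of it, because formaldehyde doesn't anchor most lipid probes. Even saponin can remove or redistribute it, so I wouldn't trust its localization after permeabilization. To see which step costs you each signal, image one dish live, after fixation and after detergent, using identical settings.

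If the aim is to measure lipid in lysosomes versus Golgi, I'd do it live, with 50 nM LysoTracker for the last 30 minutes and an expressed Golgi marker in a separate color. If you need GM130 itself, image the lipid and LysoTracker live on a gridded dish, then fix, stain and find the same cells. Organelles move in between, so this suits the broad Golgi region better than individual puncta.

For one lysosome marker that works both live and fixed, load lysine-fixable fluorescent 10 kDa dextran at about 0.1 mg/mL overnight and chase for three to four hours before adding lipid. Check that control and knockdown cells load comparably.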